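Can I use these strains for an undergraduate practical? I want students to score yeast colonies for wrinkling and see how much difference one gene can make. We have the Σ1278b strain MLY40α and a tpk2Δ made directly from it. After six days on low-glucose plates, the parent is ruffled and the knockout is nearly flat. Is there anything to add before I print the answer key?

Your key would credit one gene with the work of two. MLY40α carries a RIM15 nonsense allele, 1216G>T, which hardly alters wrinkling alone but greatly strengthens the otherwise weak effects of tpk2Δ and mga1Δ. The parent therefore looks like a sound control while your knockout is really a double mutant.

Remake the deletion in its partner MLY41a, after confirming intact RIM15 by sequencing, and have students compare that pair. Expect a subtle difference. Keep each comparison within one mating type, because this lineage's MATα colonies are somewhat plainer regardless of RIM15.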